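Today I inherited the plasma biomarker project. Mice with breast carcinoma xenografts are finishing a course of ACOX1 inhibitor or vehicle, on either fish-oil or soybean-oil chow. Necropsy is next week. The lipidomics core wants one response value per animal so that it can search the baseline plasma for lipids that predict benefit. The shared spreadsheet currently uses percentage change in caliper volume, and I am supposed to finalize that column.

Every biomarker hit will depend on this column, and volume could mislabel the very animals we want to find. On fish-oil chow, an ACOX1 inhibitor can strip out cancer cells without shrinkage, seemingly because liquid, dead tissue and perhaps stroma take their place. I need to supply viable cancer burden.

1. I'll register that as the primary endpoint now. Calipers will still serve for growth curves and humane limits.
2. I'll collect every arm after the same time on treatment.
3. I'll photograph and weigh each tumor whole, halve it, drain it in a uniform way and weigh it again. The difference is fluid.
4. I'll gently fix and paraffin-embed full cross-sections, then cut at least three evenly spaced levels.
5. I'll stain for pan-keratin, vimentin and nuclei, and map necrosis on adjacent H&E.
6. I'll scan each section from edge to edge and analyze coded images at fixed thresholds. This matters most, because picking tidy fields would throw away the response.
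7. I'll accept only keratin-positive cells with intact nuclei outside necrosis, as debris can still stain. I'll exclude skin and tally vimentin-positive, keratin-negative stroma separately.
8. I'll check the software against hand annotations in all arms and log tissue loss by group. Discarding torn sections could cost me the strongest responders.
9. I'll divide viable cancer area by all tissue area, counting necrosis and stroma but leaving out tears and emptied cavities. That fraction times drained weight gives one burden per mouse, and I'll report both factors.
10. Using log burden, I'll compare drug with vehicle on each chow and test the diet-by-drug interaction.

The core will get log burden with diet and treatment labels, so it can ask which lipids predict a larger drug effect. Support for this size bias is still slim, so wherever volume and burden diverge, I'll see whether fluid, necrosis or stroma accounts for it.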